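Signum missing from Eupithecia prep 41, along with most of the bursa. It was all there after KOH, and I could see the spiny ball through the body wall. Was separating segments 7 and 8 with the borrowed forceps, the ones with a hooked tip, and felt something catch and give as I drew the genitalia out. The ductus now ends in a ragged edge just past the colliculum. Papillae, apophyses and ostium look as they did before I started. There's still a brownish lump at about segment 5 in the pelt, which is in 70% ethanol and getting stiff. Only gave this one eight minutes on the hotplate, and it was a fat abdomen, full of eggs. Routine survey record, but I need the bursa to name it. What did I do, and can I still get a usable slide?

You most likely tore the ductus, and the lump at segment 5 is your bursa, so the prep is probably recoverable. Eight minutes was short for an abdomen full of eggs, and undigested contents would have anchored the bursa as you pulled. The hooked tip may also have snagged the ductus.

1. Move the pelt to water for about ten minutes to soften it.
2. Return it to warm 10% KOH, checking every few minutes until the contents are soft, then rinse.
3. In water, slit the pelt along one side with fine scissors. Brush away the eggs and ease the lump out without pulling on the ductus. Spines will confirm it is the bursa.
4. If it is opaque, nick an unspined area and gently flush out the contents.
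5. Examine and photograph it from both sides before mounting, since the spine pattern and origin of the ductus seminalis are easier to read while it is round.
6. Stain lightly, dehydrate and mount it beside the other parts, noting the break on the label. A detached bursa is usually still identifiable.

If the lump is only eggs, search the remaining pelt, dishes and forceps tip before discarding any fluid. Failing that, record it as Eupithecia sp. or barcode a leg. Next time, digest fat abdomens longer, open the side first and use smooth forceps.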